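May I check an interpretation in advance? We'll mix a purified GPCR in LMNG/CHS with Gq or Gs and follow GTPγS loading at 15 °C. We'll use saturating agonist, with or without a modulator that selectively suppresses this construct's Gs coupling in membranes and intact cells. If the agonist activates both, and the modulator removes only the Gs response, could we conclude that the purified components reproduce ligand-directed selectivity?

You would be reading meaning into an absent response in a pared-down system, and those can understate interactions that benefit from a native surface. Beads bearing a malaria coat protein need much more antibody to be engulfed than live parasites do, possibly because they present the protein differently. Among GPCRs, mGlu5 can lose Gs activation under one ligand pair in detergent while retaining it in lipid.

For detergent to have invented your selectivity, though, Gs would have to respond to your ligand pair when the receptor is in a bilayer. You already know that the modulator suppresses that response in both membranes and cells, with this very construct.

So yes, that result would show the established selectivity reproduced with purified components. Run the assay as planned, with your ordinary ligand-free baselines and replicates, and report it alongside the membrane and cell findings.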